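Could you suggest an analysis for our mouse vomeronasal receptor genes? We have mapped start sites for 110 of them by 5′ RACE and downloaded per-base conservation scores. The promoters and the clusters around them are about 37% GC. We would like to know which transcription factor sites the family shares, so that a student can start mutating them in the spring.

Most people would begin with one MEME run against the neighboring DNA. At 37% GC, that model expects many AT-rich words, so modestly enriched homeodomain sites could go unreported.

The change that matters most is to search twice. Remove recent duplicates and take 200 upstream bases, extending to 500 later. Train one background on a few kilobases around your starts and another on all mouse promoters, keeping other settings identical. Add a Weeder run and pool everything, since either background can lose motifs.

Some candidates will merely reflect composition, so test each afterwards, correcting for their number:

1. Compare k proximal sites with m sites in an equal adjacent upstream window, using a one-sided binomial test with k + m trials and probability 0.5.
2. Make 10,000 dinucleotide-preserving shuffles, and take p as the fraction reaching your observed count.
3. Use a one-sided rank-sum test to ask whether sites are more conserved than other promoter bases.

Give your student the motifs passing all three, but plot positions before discarding the rest, because window counts can miss narrow peaks.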